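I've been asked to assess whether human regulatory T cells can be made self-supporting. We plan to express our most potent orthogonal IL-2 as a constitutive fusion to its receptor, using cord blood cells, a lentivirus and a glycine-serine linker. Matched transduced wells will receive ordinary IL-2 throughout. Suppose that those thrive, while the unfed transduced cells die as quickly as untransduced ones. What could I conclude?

Vector toxicity is the obvious worry, but healthy fed wells carrying the same vector would dispose of it.

I'm less comfortable that we chose a permanently attached ligand by how well it works when free. Attachment encourages binding without ensuring that the receptor lasts. A tight binder might engage just after synthesis and send the receptor for degradation, though that mechanism is unproven.

Our strongest IL-2 could therefore be our worst candidate, and I'd be blaming the whole strategy for it. In mouse Tregs, a potent variant can sit near the starved baseline when tethered, while a weak one sustains the cells. That is narrow evidence, and for human cells only a suspicion.

So I could conclude only that this construct fails. To go further, I'll cross attenuated and potent ligands with glycine-serine and CD25-derived linkers, and read phospho-STAT5 at first expression and around day three, against fed and starved controls. I'll rank them by reporter-positive fraction on day five of withdrawal over day one, and confirm with Bcl-2 and dye dilution.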